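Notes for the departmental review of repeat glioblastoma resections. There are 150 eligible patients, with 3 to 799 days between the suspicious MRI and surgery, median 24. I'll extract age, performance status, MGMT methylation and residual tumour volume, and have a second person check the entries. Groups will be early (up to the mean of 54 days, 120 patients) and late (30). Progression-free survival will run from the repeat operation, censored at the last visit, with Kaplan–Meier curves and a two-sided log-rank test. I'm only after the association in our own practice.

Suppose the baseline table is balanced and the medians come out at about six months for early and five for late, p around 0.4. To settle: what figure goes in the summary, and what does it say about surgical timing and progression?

A mean divides symmetric data into similar halves, but these intervals are strongly skewed, so the cut-off deserves a check. Kaplan–Meier and log-rank methods need neither symmetric waiting times nor equal groups, and 54 days was chosen without reference to outcome. The 120:30 split widens the log hazard ratio's confidence interval by about a quarter compared with equal groups. It could blur a trend within either group, but does not invalidate the comparison.

These methods do require group membership to be known when the clock starts. That holds here, because follow-up begins at reoperation and waiting time is never credited as survival. Patients still operable after months may have more indolent disease despite balanced baselines, which would undermine a causal claim but not a description of those operated on.

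The summary should give the medians and the hazard ratio with its confidence interval. Assuming most patients progress, a rough estimate for late versus early is 1.2 (95% interval 0.8 to 1.9), to be replaced by the fitted value. Suitable wording is: “Median progression-free survival after reoperation was about six months with surgery within 54 days (n = 120) and five months with later surgery (n = 30; p ≈ 0.4). No association was detected in our practice, although a clinically relevant difference cannot be excluded.”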